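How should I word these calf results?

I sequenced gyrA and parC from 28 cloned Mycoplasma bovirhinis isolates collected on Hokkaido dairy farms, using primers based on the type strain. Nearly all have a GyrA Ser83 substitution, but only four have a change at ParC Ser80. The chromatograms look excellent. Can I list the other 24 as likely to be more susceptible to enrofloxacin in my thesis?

You cannot do that yet. Most Japanese isolates also carry parC′, a divergent homolog your primers probably missed, and it is frequently the only place where Ser80 has changed. Excellent parC traces say nothing about it.

Locate parC′ in field genomes with tblastn, querying ParC under genetic code 4. Design primers whose 3′ ends distinguish the homologs, then sequence it from all 28 isolates. A GyrA Ser83 change plus a Ser80 change in either homolog predicts low susceptibility. The link lacks functional testing, so confirm some calls with minimum inhibitory concentrations.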